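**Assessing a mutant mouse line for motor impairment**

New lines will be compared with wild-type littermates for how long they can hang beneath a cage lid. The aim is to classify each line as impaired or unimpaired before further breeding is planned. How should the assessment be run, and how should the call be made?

The "unimpaired" call needs more than lid time. Atp1a3 +/D801Y mice on C57BL/6NCrl pass the lid yet fall early from a rod, so check other lines for that risk.

1. Score movement, hooked hind paws and tail wrapping on film, since holding style probably affects time.
2. If times match, test the same mice on a 3 mm metal rod, 36 inches long, 24 inches above padding, for three 60-second trials. Reaching an end post is success, because escaping isn't falling.
3. Earlier falls may reflect control or strength, so classify them as motor impairment.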